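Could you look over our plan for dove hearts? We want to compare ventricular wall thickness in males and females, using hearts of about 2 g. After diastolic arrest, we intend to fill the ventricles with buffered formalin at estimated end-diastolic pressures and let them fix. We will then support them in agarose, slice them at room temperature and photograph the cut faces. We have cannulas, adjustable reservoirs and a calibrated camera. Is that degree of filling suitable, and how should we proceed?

Your filling target is suitable. I would change it if you were freezing these hearts whole with O.C.T. inside. In that preparation, a single predicted stroke volume can tear the right ventricle, probably because the medium swells as the wall loses its give, and half a stroke volume is the starting fill. Your hearts are fixed and sliced at room temperature, so that concern does not apply. Go ahead with ordinary pressure fixation.

1. Arrest each heart in diastole, rinse out the blood, blot it and weigh it.
2. Cannulate the ventricles, clear trapped air and tie off open vessels so that the chambers hold pressure.
3. Set each reservoir to the estimated end-diastolic pressure for its ventricle, measuring height from the level of the heart. A water column of about 1.36 cm supplies 1 mmHg.
4. Run a spare heart to confirm that the connections hold and the chambers stay open. Then fix all hearts for the same time, with identical settings for both sexes.
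5. Set each heart in agarose with its long axis perpendicular to the cutting plane. Take particular care here, because a tilted heart gives falsely thick walls.
6. Cut evenly spaced transverse slices and photograph them with a scale in the plane of the cut.
7. Use the same landmark in every bird, such as the two most apical consecutive slices that contain the muscular right atrioventricular valve. With the sex concealed, average ten readings along each free wall per slice, excluding damaged specimens.
8. Adjust for size by dividing thickness by 2 × √(A/π), with A being the total area of the slice. Compare the sexes using one value per ventricle per bird.

State the pressures and fixation time in your report. Fixation can alter dimensions, so the measurements need not match those of a living dove.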